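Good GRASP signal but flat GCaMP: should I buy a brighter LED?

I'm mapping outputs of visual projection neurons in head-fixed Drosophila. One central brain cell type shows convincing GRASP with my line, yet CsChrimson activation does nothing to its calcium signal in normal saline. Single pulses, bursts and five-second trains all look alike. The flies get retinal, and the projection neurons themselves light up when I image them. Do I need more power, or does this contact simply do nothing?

Your LED already activates the input. Inhibition in the live brain may be hiding the target's response, so test that first. Add 50 µM CGP54626 and 150 µM picrotoxin to the bath, wait 15 minutes, and rerun your stimulus in the drugs, imaging the contacted dendrites. Try 300 µM picrotoxin too. Expect spontaneous events, and treat driverless flies identically so you can recognize them. Only light-locked responses absent from those flies support a functional pathway. Report your saline data alongside, and remember that another blank wouldn't disprove the connection.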